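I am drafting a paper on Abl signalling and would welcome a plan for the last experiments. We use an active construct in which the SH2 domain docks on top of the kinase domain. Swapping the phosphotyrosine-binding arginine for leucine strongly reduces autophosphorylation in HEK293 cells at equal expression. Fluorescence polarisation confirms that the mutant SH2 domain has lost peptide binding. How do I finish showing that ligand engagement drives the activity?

Most people would run a thermal melt or circular dichroism, find the mutant folded, and submit. Neither can exclude a small disturbance where the SH2 domain presses on the kinase, and that could lower autophosphorylation just as lost binding could. Direct evidence is limited to a single Fes substitution, so treat it as a possibility to examine in Abl.

First, take your interface residues from the active, top-docked arrangement. Autoinhibited Abl places its SH2 domain elsewhere.

Second, produce the normal and leucine SH2 domains with ¹⁵N and measure their ¹H-¹⁵N HSQC spectra with the pockets empty. Give this the most care, matching pH, salt, temperature and protein concentration, because mismatches also move peaks. If existing backbone assignments do not transfer, obtain your own with a ¹³C/¹⁵N sample.

Third, go beyond checking dispersion and quantify each amide's movement as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Define background from the large group that hardly moves. Pick out residues about two standard deviations beyond it and any whose signals are gone.

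Fourth, display them on the active structure. If they surround only the pocket, your argument gains real support. If they extend to the docking surface, put alternative substitutions through the same comparison or ask whether phosphopeptide stimulates your purified construct with its SH2 domain unmutated. Bear in mind that losing arginine's charge can shift signals without weakening docking in the whole protein.

Fifth, disrupt docking deliberately with a bulky side chain or reversed charge, including neighbouring charges if needed. Choose SH2 positions first, as kinase positions might impair catalysis itself. Establish that peptide affinity is preserved, then measure autophosphorylation.

Sixth, where the structure suggests a salt bridge, make the complementary reversal across it. A return of activity strongly implicates the contact and argues against simple misfolding.

If the leucine perturbs the docking surface, write that activity depends on an intact pocket that appears coupled to it. Any claim that binding is required must then rest on other evidence.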